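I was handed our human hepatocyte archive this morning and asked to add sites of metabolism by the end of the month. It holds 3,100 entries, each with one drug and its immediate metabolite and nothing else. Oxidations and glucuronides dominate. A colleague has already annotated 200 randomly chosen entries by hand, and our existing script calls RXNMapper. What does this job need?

I shouldn't just inherit that mapper. With no co-reactants listed, RXNMapper can assign drug atoms to the added group, the likely reason it loses close to twenty points of exact agreement against maximum common substructure alignment. I'll build on the substructure alignment instead. LocalMapper is also reasonable, since it keeps pace. The ranking comes from only one database, so I'll try all three on our hand annotations. Any-overlap scoring would reward extra false sites, so I'll separate exact, partial and neighbour-only hits, then examine the partials for displaced drug atoms.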